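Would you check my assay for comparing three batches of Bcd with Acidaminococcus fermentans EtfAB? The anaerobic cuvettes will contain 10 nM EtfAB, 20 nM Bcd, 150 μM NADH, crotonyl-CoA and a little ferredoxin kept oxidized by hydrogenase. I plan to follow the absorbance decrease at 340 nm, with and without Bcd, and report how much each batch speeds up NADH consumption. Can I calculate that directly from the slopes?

Use the slopes directly, with the standard NADH extinction coefficient of 6.22 mM⁻¹ cm⁻¹.

Absorbance becomes misleading with this pair when the proteins are concentrated enough for their flavins to supply the signal and the aim is to count semiquinone. After one equivalent of NADH, EtfAB with Bcd holds about one radical per EtfAB despite an almost flat 377 nm trace, and that yield needs calibrated electron paramagnetic resonance.

Your enzymes are at nanomolar concentrations, and you are watching them consume a vast excess of NADH. Their flavins contribute on the order of a thousandth of an absorbance unit at most, against roughly 0.9 from NADH in a 1 cm cell. No change in their spectra, whatever its cause, could appreciably affect your slopes.

Take the early linear portion of each trace and subtract the background slope measured without crotonyl-CoA. Divide the decrease per minute by 6.22 and by the path length in centimeters to obtain mM NADH per minute. Run replicates at equal Bcd concentrations, subtract the rate without Bcd, and rank the batches on those values.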